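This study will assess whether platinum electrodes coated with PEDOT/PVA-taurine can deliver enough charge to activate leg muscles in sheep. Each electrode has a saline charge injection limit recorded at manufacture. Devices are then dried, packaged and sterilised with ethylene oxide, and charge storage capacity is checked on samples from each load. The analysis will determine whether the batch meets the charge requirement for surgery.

A verdict based on manufacturing values could pass inadequate electrodes, because drying and sterilisation probably reduce injectable charge even with storage capacity unchanged. We will therefore judge the batch on sterilised, aerated and fully rehydrated samples.

Using balanced biphasic pulses at the original phase width, we will find the current at which end-of-phase cathodic voltage, excluding access voltage, equals −0.6 V against Ag/AgCl. Our baseline will be that current multiplied by phase width per geometric area. Since prior evidence is limited, we will report each device's after-to-before ratio and confirm polarisation in muscle.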